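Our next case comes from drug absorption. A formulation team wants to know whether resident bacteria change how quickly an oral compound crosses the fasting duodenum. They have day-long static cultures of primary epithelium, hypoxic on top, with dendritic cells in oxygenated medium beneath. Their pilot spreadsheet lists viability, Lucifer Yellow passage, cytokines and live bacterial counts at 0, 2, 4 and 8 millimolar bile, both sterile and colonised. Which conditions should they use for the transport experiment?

A transport rate means little across a broken barrier, so the bile decision comes first. You might keep only doses at which sterile wells stay healthy. However, bile can kill hypoxic cells on its own, and unchecked commensals can too, while the combination spares them. Your filter could discard the best model on the spreadsheet.

Go straight to the rows with both bile and bacteria. Confirm that live bacteria were recovered. Compare survival, dye permeability and cytokines with the hypoxic rows that received neither, allowing for replicate spread. Use the qualifying dose closest to the fasting value of 4 millimolar, even if its sterile partner died.

Notice what follows for their question. If that partner is leaky, faster drug passage through it cannot show that bacteria slow absorption. They should measure transport in intact colonised wells, with Lucifer Yellow alongside, and acknowledge that any intact sterile comparator may differ in bile or oxygen too.

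We have only sparse evidence for this protection, so they should repeat the pilot for each donor and consortium.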